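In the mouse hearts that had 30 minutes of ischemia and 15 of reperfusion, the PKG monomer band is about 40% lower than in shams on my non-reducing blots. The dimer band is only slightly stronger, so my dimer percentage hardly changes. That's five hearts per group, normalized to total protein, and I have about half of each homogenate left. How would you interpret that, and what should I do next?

I wouldn't call this increased dimerization yet. Your main finding is less detectable PKG overall. Recheck the percentage too: if the monomer falls 40% and the dimer holds, dimer/(monomer + dimer) must rise, for example from 10% to about 16%. A nearly flat value suggests that the dimer is a very small share, or that the calculation is off.

The missing monomer may be in oxidized forms that you're undercounting, because dimers and larger complexes can transfer or bind antibody poorly. In that case the dimer percentage underestimates oxidation. Alternatively, PKG may have moved into a discarded pellet, or been degraded or leaked from injured cells.

Run all ten samples with and without 100 mM DTT, keeping the sets on separate gels. Transfer the stacking gel too, and include a sham dilution series to check linearity. If reduction restores the signal to sham levels, the PKG was there in oxidized form, so try a gradient gel and longer wet transfer. Should the non-reduced bands still fall short, oxidation may be masking the epitope, which a second antibody can help check. Monomer loss relative to shams, normalized to total protein, is then the better measure of oxidation. If the signal stays low with DTT, solubilize any pellet in SDS and probe with an antibody to another region, looking for fragments. A deficit that persists in reduced whole homogenate with both antibodies points to real loss.

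Aliquot the remainder at the first thaw. If you homogenized without maleimide or NEM, oxidation during handling may have blurred the difference, so use 100 mM maleimide for future hearts. Meanwhile, report monomer, dimer and total separately, taking the total from the DTT samples.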